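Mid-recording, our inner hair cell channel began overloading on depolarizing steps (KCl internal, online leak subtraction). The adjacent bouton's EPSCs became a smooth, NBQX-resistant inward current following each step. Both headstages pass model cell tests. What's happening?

Most likely you've lost the hair cell seal. Positive commands then drive tens of nanoamps through the open pipette, overloading the channel and ejecting potassium onto the bouton, which gives an inward current NBQX can't block.

Turn off leak subtraction, which hides this. Look for a huge holding current, no membrane capacitive transient and a linear I-V through the origin, with resistance near the bare pipette's. Symmetric on and off jumps in the bouton also suggest it. Keep only the earlier sweeps and start a new pair, approaching tangentially with gentler suction and checking for drift.

If the seal holds, match holding potentials and step each pipette by −10 mV. Large, equal and opposite currents mean both pipettes share one cell. Dye in the bouton pipette will catch recurrences.

If the cells are intact and separate, and the current builds and decays slowly, suspect potassium accumulating around the bouton. Hair cell potassium currents can also saturate the amplifier, so lower the gain or feedback resistance and switch to a cesium internal with 10 to 20 mM TEA.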